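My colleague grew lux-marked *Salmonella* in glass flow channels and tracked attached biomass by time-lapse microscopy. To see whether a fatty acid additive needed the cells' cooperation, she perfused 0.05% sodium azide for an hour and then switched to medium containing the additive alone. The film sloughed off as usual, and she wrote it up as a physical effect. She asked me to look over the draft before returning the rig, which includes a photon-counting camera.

The conclusion is premature because nothing shows that metabolism stopped. Her dose is typical of a preservative, whereas an established biofilm may need about 6% (w/v) for 2 hours. Switching feeds also flushed away a reversible inhibitor.

The 6% figure rests on little evidence and may differ under flow. She should perfuse mature channels with 0.5–10% azide, leave one untreated, and capture luminescence every 15 minutes. The right exposure is the lowest and shortest that keeps emission at background for a full run.

Pretreated channels should then receive additive or vehicle, with azide either continued or flushed out. At 2 and 4 hours, she should divide additive-channel biomass by that of the matching vehicle channel, confirming that the azide channels remain dark and that azide alone causes no sloughing.

If the film leaves only after flushing, the effect probably requires active cells. If it leaves while suppressed, her interpretation gains support.

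Perfusion involves potentially lethal amounts, so she needs hood weighing, a contained circuit, and dedicated waste kept away from acids and metal plumbing.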